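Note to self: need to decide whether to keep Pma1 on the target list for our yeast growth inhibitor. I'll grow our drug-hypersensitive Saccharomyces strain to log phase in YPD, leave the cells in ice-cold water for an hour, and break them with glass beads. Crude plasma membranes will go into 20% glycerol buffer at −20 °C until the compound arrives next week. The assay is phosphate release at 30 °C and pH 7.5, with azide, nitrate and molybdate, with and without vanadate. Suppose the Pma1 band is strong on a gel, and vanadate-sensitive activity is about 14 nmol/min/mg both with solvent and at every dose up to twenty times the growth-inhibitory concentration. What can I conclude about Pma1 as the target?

The dose response is flat, but the solvent control is only 14 nmol/min/mg. From yeast plasma membranes with active Pma1 I would expect hundreds or more, even in a crude preparation. Before interpreting the lack of inhibition, I need to know what is producing so little phosphate.

Treating vanadate-sensitive activity as Pma1 works when that pump overwhelms everything else. Azide, nitrate and molybdate suppress mitochondrial, vacuolar and phosphatase background, but vanadate also inhibits other P-type pumps and ABC transporters. At this low rate, those could supply much of the signal.

My conditions give good reason to expect a quiet Pma1. It works best near pH 6, and glucose activates it through phosphorylation of its regulatory tail, raising its ATP affinity and shifting its optimum towards neutrality. An hour in water without glucose should favour the autoinhibited form, which is especially weak at pH 7.5. The compound, meanwhile, stops growth in glucose-fed cells, where the pump is activated. Even if the residual signal is Pma1, it may come from a state that the compound binds poorly.

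The strong band rules against losing the protein during preparation, but says nothing about turnover. A week in glycerol at −20 °C could cost some activity, although starvation and pH are the more direct explanation. Twenty times the growth-inhibitory concentration sounds generous, but no dose can reveal inhibition of an enzyme that barely contributes to the readout. The hypersensitive strain may lack some drug pumps, yet it retains other vanadate-sensitive ATPases.

I will keep Pma1 on the list as untested, and I am confident that this result cannot exclude it, though it offers no support either. I will repeat the titration at pH 6.5 on fresh membranes from cells given glucose for ten minutes immediately before breakage. Before trusting that curve, I will require solvent activity in the hundreds of nmol/min/mg and several times that of a starved preparation, which would show that I am measuring the glucose-activated pump.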